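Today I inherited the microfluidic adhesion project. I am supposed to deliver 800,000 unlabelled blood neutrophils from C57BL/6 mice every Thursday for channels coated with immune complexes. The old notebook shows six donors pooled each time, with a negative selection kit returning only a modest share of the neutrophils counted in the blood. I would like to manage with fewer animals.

Mouse blood neutrophils often carry platelets, which makes negative selection lose them. Spinning won't dislodge those platelets, so if CD41 staining shows plenty of aggregates, I'll deplete platelets in the donors. With approval, I'll give about 2 µg/g anti-GPIbα intravenously the day before bleeding and confirm a drop above 90%. Yield could double or more, but the evidence is slight. I'll compare purified-to-starting neutrophil ratios against isotype controls, and keep the change only if recovery improves and the cells stay unactivated.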